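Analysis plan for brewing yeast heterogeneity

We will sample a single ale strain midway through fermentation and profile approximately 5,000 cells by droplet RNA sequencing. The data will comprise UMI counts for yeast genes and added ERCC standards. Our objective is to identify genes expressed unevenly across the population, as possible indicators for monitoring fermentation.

Fitting an overdispersed curve to the ERCCs is the customary first choice, but their noise in droplets can greatly exceed that of endogenous genes, masking real variation. We will exclude them and calculate a Poisson baseline. With gene counts k_i and yeast-only totals N_i in n cells, M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). We will test V/M against repeated Poisson(N_i × M) simulations, controlling false discoveries. Because experience varies among laboratories, the analyst must check that low-abundance genes lie near V = M.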